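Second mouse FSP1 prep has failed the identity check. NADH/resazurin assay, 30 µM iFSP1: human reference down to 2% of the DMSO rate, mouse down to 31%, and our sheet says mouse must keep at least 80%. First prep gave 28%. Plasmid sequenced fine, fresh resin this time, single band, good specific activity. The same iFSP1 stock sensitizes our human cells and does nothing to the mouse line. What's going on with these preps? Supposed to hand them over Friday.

Your preps are probably fine, and the 80% limit is the likely fault. iFSP1 spares mouse cells, but in this assay it inhibits purified mouse FSP1 too, roughly 40-fold more weakly than human. At 30 µM, about 30% remaining is what good mouse protein should give.

The window can vary with construct and substrate concentrations, so titrate iFSP1 from 1 nM to 100 µM, solubility permitting, against both preps and the human reference under matched conditions. A single, strongly right-shifted mouse curve supports identity. A drop at human potency followed by a plateau would suggest human carryover, which is unlikely with fresh resin. Also add 30 µM iFSP1 to resorufin alone to check for optical interference.

If the curves separate, hand over Friday with those data. Get the sheet revised to about 2 µM, which should leave roughly 85% of mouse and 15% of human activity, and set limits from repeat runs with verified lots. If they don't separate, intact mass or peptide mapping will settle identity.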